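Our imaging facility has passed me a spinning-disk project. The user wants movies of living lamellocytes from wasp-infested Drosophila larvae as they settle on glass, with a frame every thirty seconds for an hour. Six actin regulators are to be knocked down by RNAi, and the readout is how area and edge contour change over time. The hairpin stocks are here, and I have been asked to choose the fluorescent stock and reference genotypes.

I'm tempted by atilla-Gal4 because it labels the right cells, but the same driver must also remove the protein. Its late, weaker expression could leave me filming green cells with plenty of target left. I'll request Tep4-Gal4 with UAS-Lifeact-GFP. Though known for progenitor expression, it drives more strongly in lamellocytes too, and knockdown spares the surrounding plasmatocytes.

I need two hairpins per gene, a luciferase baseline and Cdc42, Rac2 or frl RNAi as a stellate reference. WAVE and Arp2/3 are unsuitable references because depleted lamellocytes look normal.

I'll film third-instar cells on concanavalin A, tracking area and circularity (4π × area / perimeter²) in each frame. Afterward I'll fix the dishes and stain for Atilla and, where possible, the target. Filmed lamellocytes should have lost most target signal while plasmatocytes keep theirs. I need that check because the drivers have been compared by reporter brightness, which doesn't guarantee knockdown. Should a genotype produce few lamellocytes, I'll suspect a progenitor requirement and try a later driver.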